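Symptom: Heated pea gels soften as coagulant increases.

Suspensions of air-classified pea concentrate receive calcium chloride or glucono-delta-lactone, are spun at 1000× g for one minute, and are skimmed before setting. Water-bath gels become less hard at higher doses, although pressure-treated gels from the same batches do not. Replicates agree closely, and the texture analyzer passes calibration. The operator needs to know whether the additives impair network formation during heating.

Cut open gels from every treatment and judge their hardness alongside the exposed faces and the storage modulus, G′. Coagulants can form a weak gel that holds air during spinning. Heating merges the bubbles and pressure shrinks them, so even highly repeatable softness may come from holes.

1. Photograph the cut faces at one scale. Electron micrographs show too small an area for this job.
2. Run a strain sweep with a roughened plate, then compare G′ at 1 rad/s within the linear range. Holes generally affect this less than fracture.
3. Compress matching cores twice. Record hardness, and divide the second force area by the first to obtain cohesiveness.
4. Make the diagnosis. Suspect defects when hardness and cohesiveness drop, G′ holds and holes enlarge. Consider a weaker network when hardness and G′ drop without visible holes. A rise in both supports reinforcement but does not prove calcium bridging.
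5. Check fresh suspensions before setting. If loss modulus divided by storage modulus is below one, they may retain air. Even a G′ of 10–100 Pa can suffice.
6. Where holes differ, degas first and then fold in the coagulant. Always remix gently after centrifuging. This fix is unvalidated, so confirm that holes decrease and see whether hardness returns.
7. Measure pH after adding calcium chloride, which lowers it. Use a pH-matched control to isolate calcium's effect.
8. Weigh liquid released during setting, since later water-holding tests miss it. Pressure-set gels with coagulant may lose up to about a seventh of their mass. Losing fraction s raises protein concentration c to at most c/(1 − s), potentially adding firmness.

The link between holes and softness is visual, and coarse aggregation may contribute. Air matters less in suspensions that stay fluid during degassing, and calcium can strengthen heated gels made from isolates.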